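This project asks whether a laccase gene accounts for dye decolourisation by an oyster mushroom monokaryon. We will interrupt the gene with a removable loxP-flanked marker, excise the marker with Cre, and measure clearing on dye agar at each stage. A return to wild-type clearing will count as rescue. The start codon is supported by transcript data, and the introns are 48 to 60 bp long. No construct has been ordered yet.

We will first fix the insertion point about 7 bp upstream of the start codon, with no native sequence deleted. An intronic cassette could also inactivate the gene, but excision leaves 34 bp of loxP behind. In introns this short, that addition can lower function substantially even when donor, branch point and acceptor survive. Weak rescue could then wrongly suggest that a second mutation caused the defect. Just upstream, the same remnant can have little effect.

The predicted excised allele will be checked for added start codons and unnecessary cloning sequence. We will purify the disrupted strain and measure its loss of activity before excision.

Isolates will enter the rescue analysis by genotype, regardless of clearing. PCR with two flanking primers and one internal primer must show only the wild-type length plus the remnant.

Placement evidence is slim and reports from other labs are inconsistent, so we will validate this locus. Several excisants, the disrupted parent and the wild type will be grown from equal plugs. The onset and extent of clearing will determine the endpoint day and rescue threshold.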